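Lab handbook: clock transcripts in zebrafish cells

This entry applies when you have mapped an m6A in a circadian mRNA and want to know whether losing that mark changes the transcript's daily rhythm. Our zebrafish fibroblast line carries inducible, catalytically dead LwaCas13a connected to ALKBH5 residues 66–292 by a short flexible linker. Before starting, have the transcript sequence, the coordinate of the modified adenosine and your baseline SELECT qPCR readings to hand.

1. Choose a unique 28-nt window containing the adenosine (position 0), normally −14 to +13. Although ALKBH5 favours unpaired RNA, this fusion can fail with guides just 3 nt away.
2. Order the window's reverse complement, because the spacer must pair across the site. Ignore offsets recommended for other editors, since reach varies by construct.
3. Compare one or two other overlapping windows by SELECT, because the ideal position is unknown. Keep the guide giving most normalised product.
4. Add a flanking guide as a probable negative, because evidence for the boundary is sparse.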